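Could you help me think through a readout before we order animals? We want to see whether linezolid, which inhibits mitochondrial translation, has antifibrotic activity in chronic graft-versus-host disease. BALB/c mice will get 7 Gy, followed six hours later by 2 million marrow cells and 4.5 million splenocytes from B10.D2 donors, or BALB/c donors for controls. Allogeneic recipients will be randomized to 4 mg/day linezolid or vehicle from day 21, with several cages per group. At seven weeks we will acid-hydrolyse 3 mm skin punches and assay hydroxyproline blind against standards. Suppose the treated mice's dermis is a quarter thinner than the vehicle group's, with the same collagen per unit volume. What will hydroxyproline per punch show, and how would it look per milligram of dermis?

I picture each punch as a cylinder with a fixed area of about 7 mm². Its collagen content is that area times dermal thickness times collagen per unit volume. Acid hydrolysis releases hydroxyproline from cross-linked collagen too, so the assay should track the total.

Could other tissue dilute the difference? Epidermis, fat and muscle add weight but comparatively little collagen. They would need to supply a substantial share of the hydroxyproline to hide the change, which is unlikely in fibrotic skin sampled consistently from the same site.

I also wonder about linezolid changing gut bacteria, which can influence graft-versus-host disease. That effect could be substantial, so attributing a benefit to host mitochondrial translation would need further evidence, such as a comparator antibiotic that spares mitochondria. However, it concerns why the dermis became thinner and cannot alter how much collagen that dermis contains.

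I expect hydroxyproline per punch to be about 25% lower with linezolid, and hydroxyproline per milligram of dermis to be essentially unchanged, because collagen and dermal mass fall together. I'd make micrograms per punch the primary readout, with histological thickness alongside it, since normalising to dermal weight would divide away the effect you want to detect.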